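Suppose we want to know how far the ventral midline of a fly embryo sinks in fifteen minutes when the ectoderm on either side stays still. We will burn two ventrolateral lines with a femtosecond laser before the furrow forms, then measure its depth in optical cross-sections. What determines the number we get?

Final depth sums movement while held and movement after any release. It therefore measures restrained invagination only if both anchors last.

Their lifetime depends on focus, judging from hands-on experience rather than controlled comparison. Burns where epithelium meets vitelline membrane can hold throughout invagination, whereas burns 2–5 μm deeper resist, then detach. Since the egg curves, a single focal plane cannot follow that interface.

So aim at the interface, refocusing along each line. Image every 15–20 s, inspect kymographs for detachment or tearing, and report sinking after either event separately.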